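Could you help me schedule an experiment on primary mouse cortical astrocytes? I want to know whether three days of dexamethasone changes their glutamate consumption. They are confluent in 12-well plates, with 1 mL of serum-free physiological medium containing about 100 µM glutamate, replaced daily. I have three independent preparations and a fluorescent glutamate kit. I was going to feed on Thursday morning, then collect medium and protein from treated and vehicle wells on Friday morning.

Move most of your sampling to Thursday, straight after feeding. Astrocytes carry high-affinity glutamate transporters, and glioblastoma monolayers that share this machinery can clear 100 µM in about 3 hours. If yours do likewise, both groups will have spent some 21 hours near zero by Friday. They would show identical consumption even if one took up glutamate twice as fast.

That timing is borrowed from another cell type, and findings vary between laboratories, so try this plan on one preparation first.

1. Keep your normal density and volume. Assign separate treated and vehicle wells to each time point, and incubate cell-free wells alongside them.
2. Feed with warm medium and collect at 0, 0.5, 1, 2, 3, 6 and 24 hours. The earliest samples matter most. Measure protein in each sampled culture well.
3. Assay glutamate and establish the kit's detection limit in your medium. A sample at that floor gives only a lower bound on uptake.
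4. Correct for changes in the cell-free wells, then fit a line to the early, roughly linear fall.
5. Confirm that several fitted points sit well above the floor and that omitting the last leaves the slope nearly unchanged. Otherwise, repeat with earlier collections or a larger volume.
6. Multiply the fall in µM per hour by the volume in mL and divide by protein in mg. For illustration, 40 µM per hour in 1 mL with 0.2 mg protein gives 200 nmol per hour per mg.
7. Divide the starting concentration by the hourly fall to estimate when glutamate runs out. The example gives 2.5 hours, and doubling the medium per cell should roughly double that.
8. Measure glutamine too, since its release would be consistent with conversion of some glutamate by glutamine synthetase.
9. Compare the early rates for dexamethasone and vehicle, paired within each preparation.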